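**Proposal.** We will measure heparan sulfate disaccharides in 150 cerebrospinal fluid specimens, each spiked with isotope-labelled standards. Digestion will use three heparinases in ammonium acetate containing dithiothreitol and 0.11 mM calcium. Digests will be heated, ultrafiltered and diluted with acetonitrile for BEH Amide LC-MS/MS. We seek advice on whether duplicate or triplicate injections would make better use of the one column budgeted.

**Review.** Variable ionization is the customary objection, and the labelled standards answer it. My concern is that replication assumes a measurement leaves the apparatus unchanged. When something from the preparation passes through the cleanup and wears on a shared component, extra replicates add bias even as they average out noise.

Ultrafiltration will not retain free calcium, which is the suspected reason that BEH Amide columns have been seen to lose separation quickly with these digests. The observation is unquantified and from a single laboratory. Still, triplicates mean 450 injections, and the later ones could overstate concentrations as isomers run together.

Please amend the preparation before choosing a number. After digestion, add EDTA to 2.5 mM in specimens, calibrators and blanks, and then heat. State that its purpose is to preserve the column, so that nobody deletes it as a superfluous enzyme stop. Specify 30 kDa regenerated cellulose plates as well, since polyethersulfone and polypropylene ones can release PEG-like material. I would then budget for duplicates, and spend some of the saved injections on a pooled control to follow retention, peak width and resolution.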